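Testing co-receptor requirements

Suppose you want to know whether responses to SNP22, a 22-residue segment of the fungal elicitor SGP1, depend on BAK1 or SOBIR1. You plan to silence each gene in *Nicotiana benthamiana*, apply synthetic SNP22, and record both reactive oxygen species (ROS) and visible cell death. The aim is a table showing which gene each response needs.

Use a purified His-tagged maltose-binding protein (His-MBP) fusion of SNP22 for the death test, and reserve the synthetic peptide for ROS. Free SNP22 triggers ROS without obvious death, whereas the fusion kills visibly at 1 µM. With peptide alone, even control leaves would stay green, leaving silencing nothing to abolish.

Establish the assay in control-silenced plants. On the same leaves, infiltrate peptide at 1, 10 and 50 µM, full-length SGP1, and a solvent-matched inactive peptide. This shows whether a higher dose would let you use peptide after all. Then infiltrate a fusion of exactly the same residues at 1 µM beside identically purified His-MBP.

Is a fusion certain to supply a death assay? No. It does for SNP22, but some homologous segments fail even as fusions, and the evidence extends only to death judged by eye in one elicitor family. Let your control leaves settle the matter. If the fusion kills while peptide and carrier do not, test the BAK1 and SOBIR1 requirements with the fusion for death and the peptide for ROS.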